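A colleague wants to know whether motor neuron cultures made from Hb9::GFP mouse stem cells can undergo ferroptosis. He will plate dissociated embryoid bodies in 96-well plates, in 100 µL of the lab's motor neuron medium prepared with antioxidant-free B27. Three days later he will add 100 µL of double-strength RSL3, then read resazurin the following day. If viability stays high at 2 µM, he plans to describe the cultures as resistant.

Dosing in the lab's ordinary medium is customary, but it leaves β-mercaptoethanol (BME) on the cells. BME keeps these cultures alive at RSL3 doses that otherwise kill them, and changing the B27 does not solve that. High viability would therefore not support his conclusion.

He should replace all the medium at dosing and prepare the RSL3 without BME too. His planned top-up would at best halve the BME. The series should fall in twofold steps from 2 µM to under 1 nM, because without BME he can expect to lose half the viability at around 10 nM over 24 hours.

Other groups have had mixed results, so half of his first batch should receive the same series with BME present. Each medium needs vehicle wells, cell-free blanks and RSL3 plus 1 µM ferrostatin-1. If the killing curves overlap, his usual medium will do. If nothing dies in either, he should look for leftover antioxidants and try his stock on cells known to be sensitive. If BME blunts killing and ferrostatin-1 saves the cells without it, he should treat without BME from then on.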